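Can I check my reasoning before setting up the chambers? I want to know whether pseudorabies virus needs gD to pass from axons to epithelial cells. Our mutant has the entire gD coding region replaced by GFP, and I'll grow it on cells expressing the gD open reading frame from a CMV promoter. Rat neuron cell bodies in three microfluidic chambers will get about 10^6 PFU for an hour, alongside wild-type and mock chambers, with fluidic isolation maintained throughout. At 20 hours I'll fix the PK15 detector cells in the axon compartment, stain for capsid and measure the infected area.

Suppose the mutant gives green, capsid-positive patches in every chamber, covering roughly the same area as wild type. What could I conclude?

The thing I'd think through is whether any gD could still be helping. Your stock carries it from the complementing cells, which lets it enter neurons. But that envelope is left behind on fusion, and the progeny have no gene from which to make more. Fluidic isolation keeps the inoculum away from the detector cells, so carried-over protein cannot reasonably explain wild-type amounts of spread.

Could the stock have regained the gene? With the whole coding region deleted and only the open reading frame supplied by the cells, there is essentially no shared flanking sequence for homologous repair. Such repair would also replace GFP, whereas your patches are green. Capsid staining across the patches supports real infection, and similar areas in every chamber are hard to explain by a rare revertant.

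So you could conclude that pseudorabies virus does not need gD to pass from axons to PK15 cells in this system, and that spread by 20 hours is roughly as extensive as with wild type.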